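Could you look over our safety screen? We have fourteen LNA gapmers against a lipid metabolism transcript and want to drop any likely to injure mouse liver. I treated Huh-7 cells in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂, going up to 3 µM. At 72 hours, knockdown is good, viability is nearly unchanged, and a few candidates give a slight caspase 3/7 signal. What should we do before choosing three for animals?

Repeat the screen in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂. With glucose available, Huh-7 cells make enough ATP by glycolysis to survive the mitochondrial injury that appears to contribute to gapmer toxicity. Galactose makes them depend on their mitochondria. Your knockdown shows only that the oligos got in, and low-glucose DMEM would still supply about 5.5 mM glucose.

Keep your concentration series, run matched glucose plates, and include one gapmer known to injure mouse liver and one that mice tolerate. Pilot two to five days of exposure, expecting toxicity from about 48 hours and cell loss by 72. Subtract background, then divide each signal by that of oligo-free cells in the same sugar and calcium.

Provided untreated galactose cells stay healthy and the controls separate, set thresholds from those controls. Flag concentration-dependent death or caspase activation in galactose, however normal the glucose plate looks. The gapmer evidence is thin, so check compounds with known animal outcomes before trusting your shortlist.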